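Dear colleague,

Some NMR peaks stay faint even when a protein is nearly saturated with peptide, because the bound signal decays unusually quickly. Force both states to share one decay rate, and the fit compensates by finding too little complex.

Brain spectroscopists meet something similar. If their model omits large background molecules, the fitted signal of the transmitter GABA can widen, probably swallowing them. Both fits look good because a free parameter covers for a fixed mistake. That brings me to your plan.

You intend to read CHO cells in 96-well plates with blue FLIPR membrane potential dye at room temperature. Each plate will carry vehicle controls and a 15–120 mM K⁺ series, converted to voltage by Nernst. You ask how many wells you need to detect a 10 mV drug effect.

Your fixed ingredient is K⁺ dominance, and your free one is dye sensitivity. CHO cells can depolarise far less than Nernst predicts. The fit would blame the dye, and your apparent 10 mV might really be 5, however many wells you ran.

Run a pilot first. Regress ln(F/F0) on ln[K⁺] above 10 mM, with an intercept. In K⁺-dominated cells this can come within roughly 10% of voltage clamp, and the slope, the magnitude of the dye's apparent charge, should approach 0.7. One or more suggests understated changes, and well below 0.6 suggests overstated ones. Plate-reader background may also alter the slope, so verify a low value electrically before calculating your replicates.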